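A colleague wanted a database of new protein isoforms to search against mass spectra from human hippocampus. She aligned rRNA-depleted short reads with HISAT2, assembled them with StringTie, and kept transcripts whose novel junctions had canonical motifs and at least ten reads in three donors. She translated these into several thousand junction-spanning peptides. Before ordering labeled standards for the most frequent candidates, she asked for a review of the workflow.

Total RNA libraries contain many unspliced reads from intronic repeats. If such a read differs slightly from the reference, HISAT2 may prefer to split it between neighboring copies. StringTie accepts the invented intron, and translation yields a peptide the tissue never made. The same repeats occur in every donor and can contain canonical motifs, so her filters let these through. In brain, depletion makes the affected share of spliced alignments at least five times that of poly(A) libraries.

The order should wait until she has run EASTR on every alignment file and the guide annotation. It aligns 100-base windows around each junction's two splice sites. Where they resemble each other, it counts genomic hits for the similar segments and checks whether the joined exonic sequence exists unspliced in the genome. She should remove the flagged alignments, reassemble and translate again.

Dropping everything that overlaps a repeat would sacrifice real exons. She should instead confirm that removals are mostly unannotated and score poorly in SpliceAI. Surviving peptides are still only candidates.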